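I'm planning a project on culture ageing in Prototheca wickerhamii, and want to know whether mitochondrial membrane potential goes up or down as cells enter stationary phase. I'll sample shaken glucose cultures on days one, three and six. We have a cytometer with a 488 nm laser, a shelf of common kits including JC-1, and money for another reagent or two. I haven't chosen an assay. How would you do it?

Best answer. You want a direction, and every convenient method will give it to you secondhand, as fluorescence. Getting from brightness to voltage assumes that your cells take up and retain a probe much as the cells used to develop it did. Where that assumption fails, even the sign can be wrong. You could get a smooth upward curve and conclude that ageing mitochondria become more polarized when they do nothing of the sort.

JC-1 is a concrete risk. In your species, depolarizing with CCCP can increase its red/green ratio, which is normally read as a gain in potential. The evidence is slim and there is no established explanation. Don't just flip the axis, because the dye may not be following potential at all.

Choose your assay by its controls. Pilot JC-1 and a second probe, such as TMRE, on young and old cultures. For each, stain vehicle and several CCCP concentrations identically, and keep unstained cells for background. CCCP should clearly lower the JC-1 ratio, and should dim TMRE used at a non-quenching concentration. Repeat those controls on every sampling day, and claim a direction only when both probes pass and agree. If JC-1 fails, a rising ratio means at most that something may have disturbed the mitochondria.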